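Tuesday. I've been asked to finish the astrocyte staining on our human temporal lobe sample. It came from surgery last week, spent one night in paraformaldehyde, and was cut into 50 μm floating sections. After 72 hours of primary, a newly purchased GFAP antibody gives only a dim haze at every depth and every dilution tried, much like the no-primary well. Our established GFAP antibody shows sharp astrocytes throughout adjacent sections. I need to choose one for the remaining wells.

Am I dismissing the new antibody too soon? That is a risk in brain stored in fixative for years, where a usable antibody can look faint or stay near the surfaces after three days. Depletion or slow passage through cross-linked tissue may be responsible, and further 72-hour rounds of fresh primary often help.

This sample, though, was fixed for one night, so it never accumulated those years of cross-linking. The images agree. Even the cut faces, which had full access to the new antibody, show no astrocytes, while the established antibody finds its target all the way through. I have no reason to spend another six days renewing the solution.

I'll take the result at face value: the new antibody doesn't work under our conditions. The remaining wells get the established one at its usual dilution, with a single primary incubation and our normal secondary step. I'll include a no-primary well as always, record the failed lot number, and send the images to the supplier.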